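Calling something silent does not make its contribution zero. The clot-dissolving enzyme tPA is assumed to be undetectable while enclosed in freeze-dried liposomes. It nevertheless cleaves small test molecules, so breaking these lipid capsules adds little signal, and loaded capsules can appear empty.

A mutation supposed to stop one of a chloride channel's two gates from closing also promises too much. That gate still interrupts the current frequently, distorting rates calculated for the other. In each case, the error comes from activity that was excluded only by assumption.

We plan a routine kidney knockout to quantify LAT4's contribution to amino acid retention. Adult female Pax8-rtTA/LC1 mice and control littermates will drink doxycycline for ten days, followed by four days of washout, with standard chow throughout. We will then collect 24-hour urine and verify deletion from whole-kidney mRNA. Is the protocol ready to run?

Here too, inactivity is taken on trust, and whatever persists will blur the comparison. The counterpart of the enclosed enzyme and the restless gate is transporter made before deletion. Tubular cells retain it long after its mRNA disappears: expect only about 30% depletion in cortex at two weeks. The urine will understate LAT4's importance.

Revise the protocol before booking cages. Repeat doxycycline on days 28–30 and collect at five weeks, when cortical loss should approach 90%. Verify that in the experimental mice by immunoblotting cortical membranes separately. Since spare capacity conceals much of the defect on standard food, include isocaloric 18% and 40% casein groups with a week to adapt.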